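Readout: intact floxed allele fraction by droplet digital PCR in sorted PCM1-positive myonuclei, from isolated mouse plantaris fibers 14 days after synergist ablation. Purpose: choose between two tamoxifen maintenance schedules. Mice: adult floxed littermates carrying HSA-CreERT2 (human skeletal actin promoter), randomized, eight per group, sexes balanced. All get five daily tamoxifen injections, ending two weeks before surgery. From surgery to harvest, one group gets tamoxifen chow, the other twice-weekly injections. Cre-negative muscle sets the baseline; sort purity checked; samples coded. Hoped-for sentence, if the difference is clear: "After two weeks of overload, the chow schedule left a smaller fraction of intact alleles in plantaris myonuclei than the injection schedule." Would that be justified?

Your sentence needs the measured DNA to come from myonuclei, the assay to compare the groups fairly, and the difference to be attributable to the assigned schedule. Isolated fibers, PCM1 sorting and the purity check cover the first. The Cre-negative baseline and coded samples cover the second, and randomized, sex-balanced littermates cover the third.

Would anything be left to recombine after the initial injections? The HSA driver acts in fibers and largely spares satellite cells, which fuse during overload and bring in intact alleles. Maintenance tamoxifen can act on those nuclei once they share the fiber's CreERT2, so the schedules have a real opportunity to differ. Any drug lingering from induction is common to both groups.

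The most serious question is whether chow could lower the intact fraction by another route. Mice often eat less on tamoxifen chow, particularly after surgery, and that could blunt growth and satellite cell fusion. Fewer incoming nuclei would then mean fewer intact alleles without any better recombination. That would undermine a claim that chow recombines new nuclei more efficiently. But you say only that the schedule left a smaller intact fraction, which would be true by either route.

Timing works the same way. Nuclei that fuse between the last injection and harvest may have had less exposure, but gaps in exposure are part of the schedule you are testing, and you specify the endpoint. Nor do you claim protein loss or equal hypertrophy, which this assay could not establish. Eight mice per group might miss a small effect, but you have made the sentence conditional on a clear difference between the groups of animals.

So yes, if the difference is clear and in that direction, the sentence is justified as written. Go ahead as planned.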